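When loading naringenin, a poorly water-soluble drug, into carbonate- or citrate-crosslinked hydroxypropyl-β-cyclodextrin nanosponges, soaking in ethanol and filtering gives about ten times the loading obtained by stirring in water and freeze-drying the supernatant. Choosing the aqueous procedure because water favours cyclodextrin binding therefore leaves you with a powder holding about a tenth as much drug.

One possible explanation is that ethanol dissolves the drug completely, letting it enter the network. Much of the gap could instead come from recovery, since filtering keeps the bulk polymer and any drug solution that dries on it, whereas the supernatant holds only what stays suspended. The ethanol procedure gives the richer powder either way.

One working recipe is to stir 5 mg/mL carrier with 10 mg/mL drug in absolute ethanol for 48 hours in the dark, filter, and dry the solid for 72 hours at 25 °C. Expect roughly a fifth of the carrier's mass in naringenin with the carbonate network, and about a quarter as much with the citrate network. The carbonate product shows no drug crystals by electron microscopy and releases naringenin over days without a burst, though where the drug sits is not established.

One way to measure loading is to sonicate 20 mg of product in 10 mL of ethyl acetate for an hour, stir overnight, and assay naringenin at 288 nm. Percentage loading is 100 × drug mass / carrier mass, and it includes surface drug.

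Try a little of any new polymer in ethanol first. The pyromellitic ester network turns sticky and unusable in it, and also loads poorly by freeze-drying from water or 50% ethanol, so switch to the carbonate network if you can. Aqueous complexation remains right for soluble, uncrosslinked cyclodextrin, or when you are measuring solubility or binding in water.

For another poorly soluble drug or network, compare ethanol with water directly. Confine excess solid drug in the water run to a dialysis bag, wait until loading stops rising, and recover all the polymer identically from both. Assay each product, and check for crystals and burst release, which suggest loosely held drug. If water does as well, keep it and collect all the polymer; if ethanol wins without those signs, use it.

For naringenin in these carbonate or citrate networks, go straight to ethanol: dissolve the drug, soak the polymer, and keep the filtered solid.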